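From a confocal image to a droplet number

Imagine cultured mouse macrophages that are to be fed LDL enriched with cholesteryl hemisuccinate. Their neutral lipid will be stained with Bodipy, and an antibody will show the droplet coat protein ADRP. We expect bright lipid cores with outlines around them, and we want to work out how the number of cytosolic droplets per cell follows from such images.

Let R count ADRP rings, D ringed droplets and E ringed endolysosomes. Then R = D + E, so R equals D only when E is zero. These cells form convincing rings although storage is likely mainly endolysosomal, so R may overestimate D. Labs' results differ, so check yours by co-staining ADRP, LAMP-2 and Bodipy under one permeabilization preserving all three. Assuming LAMP-2 marks every ringed endolysosome and no droplet, E equals the double-positive count B, giving D = R − B. Therefore, first try counting only ADRP-positive, LAMP-2-negative structures.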